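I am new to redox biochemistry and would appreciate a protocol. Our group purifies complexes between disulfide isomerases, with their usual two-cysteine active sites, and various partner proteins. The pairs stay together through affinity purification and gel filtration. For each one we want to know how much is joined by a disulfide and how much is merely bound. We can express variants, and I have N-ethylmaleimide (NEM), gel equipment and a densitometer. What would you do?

Build each estimate from three measurements: the subunit ratio, the wild-type gel and a gel of a resolving-cysteine mutant.

The wild-type gel alone can miss most of the linkage. The first active-site cysteine makes the bond to the partner, and the second, resolving cysteine can undo it. In a folded complex the second may be shielded from NEM, leaving it free to attack once SDS unfolds the protein. A result that levels off with increasing NEM or time therefore does not show complete trapping. The evidence covers only closely related complexes, and shielding is an inference, so check every pair and apply no standard correction factor.

1. Establish how much partner is associated by measuring the molar ratio of the purified proteins on a reducing gel.
2. Block with 20 mM NEM for 10 minutes at room temperature, then heat in nonreducing SDS buffer for 5 minutes at 95°C. With matched loads, apparent linkage equals 1 − (nonreduced monomer signal ÷ reduced monomer signal). Suspect bond loss if it falls well short of association.
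3. Replace the resolving cysteine with alanine and process that complex in parallel. This comparison matters most, since a large gain points to that cysteine. Should the partner misfold, supply another isomerase that does not co-purify.
4. Do this for one active site at a time, and reject adducts that migrate differently from the wild-type one, as they may be non-native.
5. Remove the partner's candidate linking cysteine. A stable partner that stops co-purifying probably needs the bond to associate.
6. Present all three measurements, labeling the wild-type value a lower bound and noting that the mutant can overstate natural occupancy.

While awaiting mutants, try acid quenching before denaturing alkylation, or add SDS buffer containing 50 mM NEM and heat immediately. Neither is established as quantitative here, so weak linkage still would not prove noncovalent binding.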